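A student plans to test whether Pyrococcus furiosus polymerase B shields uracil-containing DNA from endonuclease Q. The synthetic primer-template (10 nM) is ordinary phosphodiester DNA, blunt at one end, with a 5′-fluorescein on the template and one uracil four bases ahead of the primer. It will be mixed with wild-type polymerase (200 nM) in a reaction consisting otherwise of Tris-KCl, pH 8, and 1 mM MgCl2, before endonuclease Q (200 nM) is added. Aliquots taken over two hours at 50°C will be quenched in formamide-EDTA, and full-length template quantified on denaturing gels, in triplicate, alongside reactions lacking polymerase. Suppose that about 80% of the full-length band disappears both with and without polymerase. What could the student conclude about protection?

The student could conclude nothing about protection, because the polymerase can remove the full-length band by itself. Equal losses would not show that endonuclease Q reached the uracil equally well in both reactions.

Archaeal family B polymerases bind tightly to a template uracil about four bases ahead of the primer, so shielding is plausible. However, the wild-type enzyme also has a strong 3′ to 5′ proofreading exonuclease. Whether that matters depends on its having access to the labelled strand and enough time to act, and here it has both. The template's 3′ end lies at the blunt end of the duplex, with no protective modification. The polymerase is in twentyfold excess, so even with every uracil occupied, about 190 nM remains free to attack that end. Magnesium is present, and there are no dNTPs to replace excised nucleotides. Although 50°C is well below the enzyme's optimum, two hours at this concentration is ample for substantial digestion, and removing only a nucleotide or two takes a molecule out of the full-length band.

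Without polymerase, the 80% loss reflects endonuclease Q cleavage. With polymerase, it could reflect the same cleavage, exonuclease digestion of DNA whose uracil was fully shielded, or a mixture. The gels may offer a clue, since endonuclease Q cuts immediately 5′ of the uracil to give one discrete labelled fragment, whereas the exonuclease produces a ladder descending from full length. The exonuclease can also shorten that fragment, however, so its absence would not establish protection.

The student should repeat the experiment with an exonuclease-deficient polymerase, such as D215A, or protect both 3′ ends with several phosphorothioate linkages. A polymerase-only reaction should confirm that the template remains intact. Slower formation of the specific cleavage product in the presence of polymerase would then be evidence of shielding.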